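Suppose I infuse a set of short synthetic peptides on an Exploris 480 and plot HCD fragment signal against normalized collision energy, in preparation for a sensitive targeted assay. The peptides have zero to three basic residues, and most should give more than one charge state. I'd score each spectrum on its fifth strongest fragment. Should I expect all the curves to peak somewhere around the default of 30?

Assuming a common peak near 30 would cost you signal for many precursors. Those carrying more charges than they have Arg, Lys and His residues peak lower as a group. Some peak in the mid-teens, even on your score, because several specific fragments can already be well formed there. Expect roughly three quarters of that group to gain clearly over 30 on infusion, along with about a third of the rest. The size of the shift varies, so scan from 4 to 42 for every charge state and adopt each curve's own maximum.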